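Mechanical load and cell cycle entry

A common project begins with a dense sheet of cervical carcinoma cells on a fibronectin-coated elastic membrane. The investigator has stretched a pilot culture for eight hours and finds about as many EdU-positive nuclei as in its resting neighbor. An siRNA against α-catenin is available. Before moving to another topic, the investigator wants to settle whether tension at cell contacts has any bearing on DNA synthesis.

An unchanged count can conceal opposing responses. Strain may restrain growth through junctions while stimulating it through focal adhesion kinase (FAK), even where focal adhesions are barely visible. Separating them requires FAK inhibition, which must extend to the knockdown cultures.

1. Assign paired static and stretched membranes to vehicle, PF-573228, PF-573228 with control siRNA, and PF-573228 with α-catenin siRNA.
2. Treat both members of each pair from two hours before loading until fixation. Titrate from 10 µM to the lowest dose that prevents stretch-induced basal FAK Tyr925 phosphorylation while preserving attachment and measurable proliferation.
3. Maintain 20% strain for eight hours, supplying 10 µM EdU for the last two.
4. Calculate R = stretched EdU-positive fraction / static fraction, and compare log R between groups over four or more independent experiments.

Junctional inhibition is supported when the drug brings R below one and α-catenin depletion returns it toward one. The evidence is narrow and varies between laboratories, with load promoting growth in some epithelia. Establish the direction locally and confirm it with another means of blocking FAK.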